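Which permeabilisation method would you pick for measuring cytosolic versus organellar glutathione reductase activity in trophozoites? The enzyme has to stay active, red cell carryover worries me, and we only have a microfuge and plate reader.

I'd use saponin followed by titrated digitonin, which preserves activity and needs only a microfuge.

1. Free the parasites with cold 0.05% saponin and wash at least three times to remove host glutathione reductase. Process uninfected cells alongside to estimate carryover.
2. Try 0.005 to 0.1% digitonin in isotonic buffer for five minutes on ice, at fixed cell density. Spin and keep the cytosolic supernatant.
3. Wash the pellet and extract organelles with 0.2% Triton X-100.
4. Read at 340 nm with 100 µM NADPH and 1 mM GSSG, subtracting no-GSSG blanks.

Choose the lowest dose releasing about 90% of parasite LDH, ideally confirming that a soluble apicoplast marker stays behind. If digitonin separates poorly, two hours of 1 µM KAE609 in normal-sodium medium lets saponin release parasite cytosol, but mixes it with host enzyme, so it mainly suits measuring the retained pool. Check that your saponin lot gives drug-dependent release and that retained activity plateaus with dose, since underdosing can leave cytosolic enzyme behind even after a marker has gone.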